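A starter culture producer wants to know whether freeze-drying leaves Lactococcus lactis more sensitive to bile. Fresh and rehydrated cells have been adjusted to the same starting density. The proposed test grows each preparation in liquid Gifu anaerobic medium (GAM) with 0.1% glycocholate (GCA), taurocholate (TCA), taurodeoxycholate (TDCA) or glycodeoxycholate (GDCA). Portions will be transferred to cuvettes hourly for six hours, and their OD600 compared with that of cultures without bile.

The pairing of GAM with 0.1% GDCA stands out, because it can slowly solidify. Blank-corrected OD600 is approximately k × f × N, where N is cell density, k describes scattering and f is sampled density divided by true density. Mixed liquids have f = 1. Gelling makes f unknown, so it no longer cancels against the control, and eventually nothing can be withdrawn.

It follows that fluidity must be preserved: use 0.05% GDCA for the six hours. GCA, TCA and even the fellow deoxycholate TDCA can remain at 0.1%. Evidence is limited, so first verify hourly pipetting throughout, with and without cells.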